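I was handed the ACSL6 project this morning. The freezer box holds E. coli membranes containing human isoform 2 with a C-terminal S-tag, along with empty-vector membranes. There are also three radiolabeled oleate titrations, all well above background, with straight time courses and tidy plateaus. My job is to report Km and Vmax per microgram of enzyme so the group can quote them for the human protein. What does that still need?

An acyl-CoA synthetase can lose most of its activity and still give clean saturation curves. A short C-terminal tag can leave ACSL6 about tenfold slower per enzyme than an N-terminal one, probably by hindering closure of the small C-terminal domain. Refitting these titrations could never show me that, so I need other constructs.

I'll clone a start codon, His6, a short linker and the full-length protein, with a stop directly after the last native residue. I'll also make an untagged version. These, the old construct and the empty vector get separate cultures, since the C-tagged protein can suppress active partners.

I'll quantify everything with one anti-ACSL6 antibody, summing the 70 and 140 kDa bands. Keeping conversion below 20%, I'll calculate (sample rate − empty-vector rate) / ACSL6 amount and fit each curve. If tagged and untagged parameters disagree, I'll report the untagged ones.

I can't just multiply the old Vmax by ten. That figure is thinly supported and labs' results are mixed, so my own comparison must decide. Matching a published value won't reassure me if that enzyme was C-tagged too.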